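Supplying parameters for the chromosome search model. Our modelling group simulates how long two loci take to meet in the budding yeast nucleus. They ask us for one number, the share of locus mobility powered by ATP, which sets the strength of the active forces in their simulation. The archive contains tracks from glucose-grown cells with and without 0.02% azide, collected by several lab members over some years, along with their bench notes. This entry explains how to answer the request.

Do not send the archive's average slowing as the active share. Chromatin can lose roughly four fifths of its mobility after direct azide addition, but only a third when a sugar-free wash comes first. The simulated meeting times would inherit that handling difference.

1. Sort runs by delivery using the bench notes, and exclude undocumented ones, because dose cannot identify the treatment.
2. Within each group, calculate 1 − K(treated)/K(untreated), where K is the ensemble mean square displacement slope over ten 0.5-second lags.
3. Repeat both deliveries together, with untreated, starved and washed-then-refed controls at one medium pH. Measure ATP by luciferase, pH by calibrated pHluorin, and volume, because stronger acidification may explain the direct effect.
4. Reproduce the measured pH with sorbate and the shrinkage with 0.4–0.8 M NaCl. If either slows the locus equally, the data do not demand active forces.
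5. Send separate values labelled as azide responses, with these controls, and request simulations for each. The rough sizes above rest on a single locus, so use your own.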